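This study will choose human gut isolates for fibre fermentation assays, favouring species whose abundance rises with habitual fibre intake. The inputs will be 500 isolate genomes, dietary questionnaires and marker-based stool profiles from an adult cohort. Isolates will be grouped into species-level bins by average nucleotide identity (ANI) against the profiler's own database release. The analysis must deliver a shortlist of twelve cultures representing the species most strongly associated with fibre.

Selection depends on attaching each association to the correct cultures. Although most labels agree, a marker-based profiler can consistently report one ANI bin as another despite a shared release. A relevant culture could therefore be overlooked, or chosen for another bin's association. Because evidence is sparse, coming from one MetaPhlAn4 database, we will assess agreement locally.

Before ranking, reads will be simulated from random members of every bin and from all genomes failing the ANI cutoff. Our unvalidated starting choice is up to five genomes per bin at tenfold coverage. Each will be profiled individually under the cohort's software version, database and settings.

Concordant labels will stand. Bins uniformly returning one alternative will be relabelled, acknowledging that sampling can miss exceptions. Inconsistent bins will first undergo complete profiling and contamination screening, followed by individual assignment. Cutoff failures will receive profiler labels, and genomes unassigned by both methods will be excluded. ANI-labelled isolates undetected in their own reads will be listed as having unknown abundance and left unranked.

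Reassignment does not demonstrate species membership, and its benefit to the shortlist is unproven. Both labels will be recorded, and the twelve cultures will be selected by the fibre associations of their profiler labels.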